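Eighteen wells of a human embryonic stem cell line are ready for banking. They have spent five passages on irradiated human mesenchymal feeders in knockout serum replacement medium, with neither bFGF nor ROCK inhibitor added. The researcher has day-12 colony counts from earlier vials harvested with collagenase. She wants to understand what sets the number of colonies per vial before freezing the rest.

Each colony begins with one surviving particle. A well containing M cells, broken into particles of s cells that establish with probability q, yields about Mq/s colonies.

Preserving clumps protects q but makes s large. Reducing s to one pays off provided q falls by a smaller factor. That plausibly explains why Accutase single cells outyield collagenase clumps on these feeders, even without ROCK inhibitor. Added bFGF reduces q for single cells here.

She should therefore digest with Accutase at 37°C until colonies disperse, dilute, strain and pellet at about 200 × g for five minutes. Each well goes into one vial by her usual DMSO procedure, then recovers on fresh mesenchymal feeders entirely without added bFGF.

Support is limited, so she should pilot both harvests in triplicate recovery wells. Observed counts scale with the amount plated, giving yield = mean undifferentiated, alkaline phosphatase-positive colonies at day 12 ÷ fraction of a harvested well seeded. She should also verify karyotype and pluripotency markers. Because q depends on the culture system, the ranking may differ on mouse feeders or without feeders.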